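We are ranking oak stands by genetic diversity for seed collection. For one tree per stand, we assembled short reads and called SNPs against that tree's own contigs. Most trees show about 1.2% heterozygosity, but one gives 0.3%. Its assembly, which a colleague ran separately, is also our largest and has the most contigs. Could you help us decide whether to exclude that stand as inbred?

Suspect the assembly first. Even a minor settings difference can fragment a heterozygous genome, making it about one and a half times too long despite missing regions. Reads then align to their own allele, hiding SNPs.

Fit that tree's raw k-mer spectrum for independent estimates of heterozygosity and haploid size. Using deduplicated alignments, compare SNPs per base with that heterozygosity, and depth with mapped bases divided by haploid size. Two shortfalls point to redundancy, whereas local excesses suggest collapse. If redundancy appears, try nearby assembler settings and recalculate before judging the stand.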